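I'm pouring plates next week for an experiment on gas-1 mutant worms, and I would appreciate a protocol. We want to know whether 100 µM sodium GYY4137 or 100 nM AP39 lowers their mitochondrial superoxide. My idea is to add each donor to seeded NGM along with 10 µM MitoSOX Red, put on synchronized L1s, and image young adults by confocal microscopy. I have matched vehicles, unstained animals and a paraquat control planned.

The essential change is to keep GYY4137 and MitoSOX on different plates. At your concentrations the donor can quench the probe, leaving nearly dark worms that seem free of superoxide. Your controls would all look normal, because none combines the two reagents. AP39 appears compatible at nanomolar doses, but the evidence on both donors is thin, so start without animals.

1. For each donor, prepare seeded plates with vehicle, donor, dye plus vehicle, and dye plus donor. Follow your intended mixing order and incubation time, then compare color and fluorescence.
2. Replicate those combinations in buffer with xanthine and xanthine oxidase, since the dye is faint until oxidized. Divide (dye with donor − donor alone) by (dye with vehicle − vehicle alone). A shortfall from one that exceeds replicate variation makes co-exposure unreliable.
3. Raise the L1s to young adulthood at 20°C on donor or vehicle, with no dye. AP39 could share plates with the probe if it passes, but handle all groups alike for this comparison.
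4. Make one batch of donor-free staining plates at 10 µM MitoSOX, based on the whole agar volume. Never premix the dye with a donor.
5. Give the worms three M9 washes and stain them in the dark. This sequence has not been validated, so pilot it to find the earliest time at which vehicle animals clearly exceed autofluorescence. Donor effects may wear off during longer staining.
6. Move them to seeded plates without either reagent for one hour to clear the gut.
7. Hold the confocal settings constant and measure the terminal pharyngeal bulb in raw images.

Also expose some control worms to donor briefly just before washing. They should match vehicle animals, although that won't exclude interference from internalized donor. Measure membrane potential alongside, because depolarized mitochondria take up less probe. Regard near-background signal as possible probe failure, and back any decrease with a genetically encoded mitochondrial redox sensor.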